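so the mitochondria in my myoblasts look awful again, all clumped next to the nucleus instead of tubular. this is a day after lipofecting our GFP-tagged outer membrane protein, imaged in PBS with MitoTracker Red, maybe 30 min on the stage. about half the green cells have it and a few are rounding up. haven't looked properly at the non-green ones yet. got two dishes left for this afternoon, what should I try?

My best bet is too much of the construct, since overexpressed outer membrane proteins often clump mitochondria around the nucleus, and GFP can stick neighbouring membranes together. Half an hour in PBS could add to it, with MitoTracker toxicity or lipofection stress further down the list.

1. Image the first dish in warm, phenol red-free medium with serum, plus 20 mM HEPES if you have no CO2. Keep it at 37°C with low light, and skip MitoTracker initially.
2. Compare dim and bright green cells straight away. Clumping that tracks brightness points to expression.
3. Add 25 to 50 nM MitoTracker for 15 to 20 minutes, wash with medium, and check the non-green cells. If they're tubular, blame the construct. If they're clumped too, suspect lipofection or staining. If everything now looks healthy, it was probably the PBS.
4. Use the second dish for data from the dimmest green cells. If they deteriorate on the stage, fix it instead in warm 4% PFA for 15 minutes.

Next time, use a quarter of the plasmid, topped up with empty vector, change the medium after four to six hours, and image at 12 to 16 hours. Include a mock transfection. If even dim cells clump, check that your GFP is monomeric (A206K), then try a weaker promoter or moving the tag, keeping it clear of the membrane anchor.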